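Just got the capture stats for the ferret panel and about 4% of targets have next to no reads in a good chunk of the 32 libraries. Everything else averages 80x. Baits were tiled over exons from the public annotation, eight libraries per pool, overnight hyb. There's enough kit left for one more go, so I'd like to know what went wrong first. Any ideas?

With everything else at 80x, I'd first suspect GC-rich targets, often first exons, dropping out through library PCR or capture conditions that varied between batches. Bad baits alone would fail in all 32. Before using any kit, make a heatmap of normalised depth for the failed targets, label libraries by pool, prep batch, sex and origin, and sort targets by GC and then position.

If failures are GC-rich and follow prep batch or low input, it's library bias. Recapturing won't restore missing molecules, so remake those libraries with more DNA, minimal cycles and a polymerase such as KAPA HiFi, allowing 20 to 30 seconds at 98 °C per cycle. High duplication in the affected libraries supports this.

If they follow pools of eight, suspect the capture or the PCR after it. Loss of AT-rich targets points to overly hot or stringent washes, while GC-rich loss points more to incomplete denaturation or amplification. Recapture the existing libraries after checking block and buffer temperatures, and test the seal overnight for evaporation.

If they follow the animals and sit next to each other, the sequence may really be absent. Check sex first, and which assembly you used. The original ferret reference was female, so shouldn't contain Y, but one built from a male can hold Y sequence labelled as X, autosomal or unplaced, even if it lists no Y. Female depth below roughly 30% of male depth suggests Y, though mismapped reads can lift true Y targets above that. Confirm by PCR on genomic DNA from both sexes, and if they're male-specific, score them in males only, with no recapture needed. Deletions are possible, but 4% is a lot for ferrets, and ordinary SNPs barely trouble long baits.

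Also open a few failed targets in IGV with no mapping quality filter. If the reads are there at MAPQ 0, you have paralogues or assembly duplicates, and the fix is in the analysis.

The best bench check is qPCR for three failed targets and a good one, on genomic DNA and libraries before and after capture, which shows where they vanish. Include a couple of good libraries in the final run as controls. If the cause stays unclear, save the kit and fill the essential gaps with amplicons.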